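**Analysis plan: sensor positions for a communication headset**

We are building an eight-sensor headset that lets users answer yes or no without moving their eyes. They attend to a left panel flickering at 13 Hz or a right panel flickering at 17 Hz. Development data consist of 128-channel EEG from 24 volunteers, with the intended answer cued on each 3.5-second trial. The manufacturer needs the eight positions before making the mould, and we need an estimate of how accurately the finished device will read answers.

We will first map attended minus unattended responses across the entire scalp, because that difference carries the answer. It can be ipsilateral even when flicker responses peak contralaterally, so a mould built around the peaks could omit the useful sites.

Using the headset's intended reference, we will discard 0.5 seconds, detrend, and Fourier transform the remaining three. Each condition's evoked power will be |mean(F)|² over complex trial coefficients F.

For each panel, we will threshold paired t-values at p < .05 and sum same-sign neighbours, allowing links across the midline. We will randomly sign-flip volunteers' whole difference maps 2,000 times, recording the largest absolute sum. Clusters beyond the 97.5th percentile will qualify, allowing for two panels. Each panel's four qualifying sites with the largest absolute t-values will become candidates.

Cluster edges are uncertain, and a group effect does not guarantee single-trial decoding. We will therefore repeat selection and classifier training with each volunteer left out, then score that volunteer's answers. The advantage over peak placement is unmeasured, so we will score both layouts before ordering the mould.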